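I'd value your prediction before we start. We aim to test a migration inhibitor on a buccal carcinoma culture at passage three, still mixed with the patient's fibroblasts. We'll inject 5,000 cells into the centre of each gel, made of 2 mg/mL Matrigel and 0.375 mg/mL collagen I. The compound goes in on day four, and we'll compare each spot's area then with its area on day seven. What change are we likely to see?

You could see the spots shrink whether or not the compound works. A before-and-after comparison credits the treatment with everything that happens in between, and your specimen has a slow process of its own under way. Contractile cells gathered in a yielding meshwork can tighten it for days before it visibly gives way.

In cultures like yours, collagen-containing gels typically contract and disintegrate after about five days, probably as activated fibroblasts pull on the fibres. That falls just after dosing, so it would look very convincingly like drug-induced regression. Vehicle wells could expose the mistake, but once their gels had failed too, you would have no usable measure of invasion.

Your small amount of collagen may carry less risk, but no dose is known to be safe, so I would remove it entirely. Raise the Matrigel to 4 mg/mL, set a 30 µL base for two hours, and inject the cells into a further 10 µL before it gels. Ordinary serum medium will leave the spots small and non-invasive, so replace it with half complete Endothelial Cell Growth Medium 2 and half fibroblast-conditioned medium. Carry vehicle wells to day seven, and check their gels for retraction before attributing any change to the inhibitor.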